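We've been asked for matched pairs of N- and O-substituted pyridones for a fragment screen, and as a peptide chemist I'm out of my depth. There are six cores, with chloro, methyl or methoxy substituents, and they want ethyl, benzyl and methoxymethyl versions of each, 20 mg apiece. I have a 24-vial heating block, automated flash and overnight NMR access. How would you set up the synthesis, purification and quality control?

I'd run the 18 combinations under conditions that can give both isomers, separate them, then fill the gaps among your 36 targets. Assuming these are 2-pyridones, pilot one core first.

Use 1 mmol per vial with caesium carbonate (1.5 equiv) and ethyl iodide or benzyl bromide (1.2 equiv) in DMF (2 mL), overnight at room temperature. Nitrogen usually wins, though 6-substituents favour oxygen. For missing O-ethyl or O-benzyl isomers, use silver carbonate (1 equiv) in toluene at 60 °C in the dark. For missing N-isomers, try lithium tert-butoxide in THF.

Run the methoxymethyl set separately, using MOM chloride (1.2 equiv) and DIPEA (2 equiv) in dichloromethane from 0 °C. It is a carcinogen, so use the hood and quench with aqueous ammonia. For missing O-MOM isomers, try DIPEA in DMF first, since silver carbonate and less polar solvents can send chloromethyl ethers to nitrogen. This may not hold for MOM on your cores, so check crude ratios by NMR.

Wash out DMF with aqueous lithium chloride, keeping the washes, then flash from heptane to ethyl acetate, adding 1% triethylamine for MOM compounds. O-isomers usually elute first, and the ethyl ones can be volatile, so evaporate gently.

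Require 95% purity by LCMS, but assign every compound by HSQC and HMBC, since mass cannot distinguish them. Ethyl and benzyl methylenes fall near 40 to 53 ppm on nitrogen and 61 to 69 on oxygen, and MOM near 75 and 92 respectively. Avoid your usual TFA eluents, which can cleave O-MOM, and check stability in the screening buffer.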